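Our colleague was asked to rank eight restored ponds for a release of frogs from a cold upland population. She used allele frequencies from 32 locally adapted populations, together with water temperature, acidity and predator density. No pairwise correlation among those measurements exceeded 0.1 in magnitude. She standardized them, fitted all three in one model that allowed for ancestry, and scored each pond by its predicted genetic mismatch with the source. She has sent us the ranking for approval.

The joint fit is appropriate and should stay. Such fits become unreliable when few populations must distinguish the effects of correlated predictors. In that setting, provided the drivers are probably included, one model per variable can give better rankings despite counting shared effects repeatedly. Her predictors are practically uncorrelated, so each contributes its own information and splitting the model would remove no such noise.

She can finish in the usual way. The latent factor mixed model should use all L SNPs that pass filtering, with the number of factors taken from a genetic PCA. Its three coefficient columns form B. After scaling the ponds with the sampled populations' means and standard deviations, she should take each pond's difference from the source, d, and report the geometric offset dᵀBᵀBd/L. The pond with the least offset is the first choice.

As routine checks, we suggest omitting populations one at a time and comparing with squared Euclidean distance. The report should present relative prospects, because actual success also depends on how many frogs are released.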